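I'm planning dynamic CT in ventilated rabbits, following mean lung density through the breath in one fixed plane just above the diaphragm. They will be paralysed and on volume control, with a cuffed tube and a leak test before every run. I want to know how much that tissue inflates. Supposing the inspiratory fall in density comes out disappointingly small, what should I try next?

Best answer: People will suggest an airway leak, but your test before each run covers that.

Ask instead whether both frames contain the same lung. Whenever sampling wanders across uneven territory, the newly included parts pull the result towards their own values, and can cancel a real change. Plankton surveys from merchant ships can show no warming at their sampling points while the surrounding ocean warms, possibly because the routes drift into colder water.

Your plane stays put, but the lung travels caudally through it on inspiration. In pigs, lung at this level can become denser towards the hila by about 3 HU/mm, so each breath delivers denser tissue and conceals part of the fall. If rabbits are similar, you could wrongly call the region poorly inflated. That's only a suspicion, since results differ between labs even for pigs.

So before raising the tidal volume, measure two things. First, scan three neighbouring slices at once with the ventilator running, because breath holds allow extra recruitment. Mask large vessels and bronchi, and take the slope of inspiratory density against position, counting a cranial rise as positive. Second, find the slice's mean caudal movement by deformable registration of expiratory and inspiratory volumes. Subtract slope times movement from your inspiration-minus-expiration change, using your rabbits' own numbers. A positive slope means that the raw fall was conservative. The adjustment hasn't been directly validated, so see whether it agrees with tissue tracked in those volumes.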